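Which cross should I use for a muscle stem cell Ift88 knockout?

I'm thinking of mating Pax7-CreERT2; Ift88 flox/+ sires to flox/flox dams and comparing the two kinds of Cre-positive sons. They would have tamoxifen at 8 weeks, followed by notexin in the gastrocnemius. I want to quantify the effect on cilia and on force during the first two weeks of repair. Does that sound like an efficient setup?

Induced flox/+ males in this model sit between wild type and knockout for both stem cell ciliation and strength recovery. Your cross produces no +/+ sons, so you would be comparing full loss with partial loss and underestimating the effect.

Use flox/+ dams instead. Give tamoxifen to all three Cre-positive genotypes, make +/+ your control, and don't fold the heterozygotes into it. To check the setup, take uninjured myofibers from four or more mice per genotype and label PAX7 and detyrosinated tubulin. Count ciliated stem cells on coded slides, treating each mouse as one data point. Obvious loss in flox/flox against +/+ verifies the deletion. For strength, compare tetanic force on days 7 and 14 as a proportion of each animal's uninjured value.

You may wonder why the remaining allele doesn't cover for the missing one. The likely answer is that Ift88 gene dosage matters in these cells. Whether the reduced ciliation is itself responsible for the lower force remains unsettled. That doesn't affect your choice, so set up flox/+ by flox/+.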